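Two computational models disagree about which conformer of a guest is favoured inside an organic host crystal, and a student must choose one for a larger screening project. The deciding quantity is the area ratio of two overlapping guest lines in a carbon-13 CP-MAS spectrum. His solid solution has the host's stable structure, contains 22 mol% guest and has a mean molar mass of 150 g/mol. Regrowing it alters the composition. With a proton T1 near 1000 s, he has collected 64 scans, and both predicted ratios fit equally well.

The models can be distinguished only when the area errors are smaller than their disagreement, so start with what sets the noise.

Cross-polarization draws on proton magnetization, which recovers by a fraction 1 − exp(−τ/T1) during a delay τ. A session of length t holds t/τ scans, giving

S/N ∝ [1 − exp(−τ/T1)] × √(t/τ).

The optimum lies near τ = 1.3 T1, where S/N ∝ √(t/T1). A thirtyfold improvement therefore takes either years of averaging or a roughly thousandfold shorter T1.

Dry milling with a paramagnetic salt can supply that shortening while preserving the crystal form. Spin diffusion probably carries the effect inward. The estimate T1 ≈ R²/(π²D), for domain radius R and spin-diffusion coefficient D, may look discouraging, but a fivefold error in the guessed radius changes it twenty-fivefold. Measure the outcome instead.

1. Save an untreated portion and record its powder pattern.
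2. Add anhydrous CuCl2 at mole fraction x = 0.016. A sample of mass m and mean molar mass M needs m × (134.45/M) × x/(1 − x), here 2.9 mg for 200 mg.
3. Run the ball mill at 30 Hz for 30 minutes with no liquid.
4. Check diffraction for new phases, a halo or peak shifts indicating altered guest content. If any appear, treat fresh powder more gently.
5. Determine T1 by saturation recovery, spacing delays logarithmically around 1 s over 0.01–30 s, plus several much longer ones to catch undoped regions. Slow recovery calls for more milling or copper, followed by renewed structure and linewidth checks.
6. Accumulate overnight at 1.3 T1 and fit both lines.
7. Before choosing a model, test the ratio independently, for example by refining occupancies in an undoped crystal. Milling might change populations without changing the powder pattern.

The recipe is thinly tested and unoptimized. It may ruin metastable forms, solvates, readily amorphized solids or compounds that react with copper.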